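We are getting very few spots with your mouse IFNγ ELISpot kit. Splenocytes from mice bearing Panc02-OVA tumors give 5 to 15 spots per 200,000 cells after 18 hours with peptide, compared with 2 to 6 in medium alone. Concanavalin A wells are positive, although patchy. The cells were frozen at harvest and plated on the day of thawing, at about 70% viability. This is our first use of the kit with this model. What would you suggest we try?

My best bet is poor recovery after thawing, given the 70% viability and patchy ConA wells.

1. Use fresh splenocytes, or thaw with DNase, rest for several hours to overnight, filter and recount. Plate 400,000 live cells in triplicate and leave the plate undisturbed.
2. The splenic response may simply be weak. Try SIINFEKL at 1 µg/mL for 24 hours, include draining nodes, and confirm that the tumors retain OVA.
3. Uneven wetting or drying also causes patchiness, so follow the plate preparation instructions and keep membranes wet.

To distinguish these, run fresh and frozen cells from an OVA-immunized mouse alongside yours. If only fresh cells respond, freezing is responsible. If both do, suspect the tumor response and try expanding with peptide for a week. If neither does, check peptide and detection reagents.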